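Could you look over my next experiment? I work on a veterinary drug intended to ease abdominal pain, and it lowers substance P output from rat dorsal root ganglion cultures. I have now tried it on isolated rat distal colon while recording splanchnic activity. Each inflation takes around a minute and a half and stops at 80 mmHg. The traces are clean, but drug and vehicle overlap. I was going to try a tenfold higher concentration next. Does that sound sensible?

Keep the concentration and change the inflation first. In mouse colon, short ramps leave a release inhibitor nothing measurable to remove, whereas long, high-pressure ones draw about a third of their response from substance P signalling. That picture rests on little evidence and may differ in rats, so start by comparing vehicle with an NK1 antagonist at a concentration effective on rat receptors.

Bathe the tissue in atropine and nifedipine at 10 µM apiece. Find a pump speed that reaches 120 mmHg in approximately 10 minutes and hold it constant. Mouse colon takes about 1 mL/h, but your larger segments will probably need more.

At that speed, obtain two matching responses to 40 mmHg. Pretreat, maintain exposure, and inflate once to 120 mmHg, using a fresh colon for each treatment. Scale the rise above resting discharge so that the second 40 mmHg peak equals 100%, then compare areas under the curves.

Once the antagonist works, test your drug identically and check compliance. Suppression confined to long inflations would fit your proposed mechanism.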